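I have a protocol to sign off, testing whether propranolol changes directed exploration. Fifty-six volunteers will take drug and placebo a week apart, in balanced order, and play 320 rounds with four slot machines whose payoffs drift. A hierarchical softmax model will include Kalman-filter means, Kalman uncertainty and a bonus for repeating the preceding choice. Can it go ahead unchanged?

Most people would ask about carryover, but a week is ample to clear propranolol.

What bothers me is that the reach of repetition is decreed and never estimated. When one part of a model is held wrong, the adjustable parts bend to compensate, and the fit can still look fine. In NMR binding measurements, forcing free and bound protein to share a signal decay rate can shrink the fitted bound fraction, making binding seem too weak.

Here the term that bends is exploration. People return to machines chosen several rounds ago regardless of reward. Those machines are also relatively well known, so my model would call this dislike of uncertainty. Should propranolol weaken the habit, the apparent gain in exploration could cancel a true loss, and I'd report no effect. I can't know that it will, and the evidence for masking is thinner than that for long habits.

A previous-choice bonus isn't a sufficient control, so I'll amend the analysis. Every machine gets a trace, zeroed each session and updated each round by H ← H + α(chosen − H), with chosen coded 1 or 0. I'll estimate α between 0 and 1, and allow drug shifts on α, trace weight, exploration and inverse temperature. I'll also try counting distinct other machines played since each was last chosen, which can fit as well as Kalman uncertainty or better, and cross-validate all four combinations within each condition.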